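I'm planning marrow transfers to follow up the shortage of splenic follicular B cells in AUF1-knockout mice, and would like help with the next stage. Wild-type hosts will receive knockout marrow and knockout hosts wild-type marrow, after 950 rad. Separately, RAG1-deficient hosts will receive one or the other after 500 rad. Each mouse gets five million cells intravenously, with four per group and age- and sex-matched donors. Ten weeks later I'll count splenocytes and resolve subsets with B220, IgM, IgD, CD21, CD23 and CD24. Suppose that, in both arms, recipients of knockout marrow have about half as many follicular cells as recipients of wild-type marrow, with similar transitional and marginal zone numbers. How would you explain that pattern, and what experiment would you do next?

The defect travels with the marrow, so AUF1 is needed in blood-derived cells, and a knockout environment doesn't explain it. Normal transitional and marginal zone numbers point to impaired follicular maturation or maintenance.

Surviving host B cells could blur the 950 rad arm, but they would tend to shrink the difference. RAG1-deficient hosts cannot make mature B cells at all, and they show the same halving, so the donor attribution holds.

Next, make 50:50 mixed chimeras with CD45.1 wild-type and CD45.2 knockout marrow, alongside wild-type/wild-type controls. Selective loss of knockout follicular cells relative to their transitional precursors would show a B-cell-intrinsic requirement, while rescue would implicate other blood-derived cells. BrdU pulse-chase can then distinguish reduced entry from faster loss.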